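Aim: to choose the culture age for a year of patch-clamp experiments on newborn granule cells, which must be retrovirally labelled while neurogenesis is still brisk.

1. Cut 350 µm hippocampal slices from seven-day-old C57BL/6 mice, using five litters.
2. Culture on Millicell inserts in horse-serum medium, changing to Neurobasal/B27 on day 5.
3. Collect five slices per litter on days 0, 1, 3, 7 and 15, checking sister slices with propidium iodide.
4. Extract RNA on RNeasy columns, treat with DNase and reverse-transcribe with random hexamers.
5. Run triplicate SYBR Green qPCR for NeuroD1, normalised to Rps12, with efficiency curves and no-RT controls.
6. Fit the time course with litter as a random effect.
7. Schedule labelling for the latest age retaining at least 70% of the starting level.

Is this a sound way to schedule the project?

Retroviral labelling requires cells to pass through mitosis, so the schedule depends on how many granule cell progenitors are still dividing when virus is applied. The RNA measurement itself looks technically adequate. DNase treatment and no-RT controls address genomic contamination, efficiency curves support quantification, and propidium iodide would reveal extensive death. Rps12 could drift as slices recover and glia proliferate, but even perfect normalisation would leave open what NeuroD1 represents.

NeuroD1 is associated with neurogenesis, but it is expressed mainly in late progenitors and postmitotic differentiating neurons. Its transcript also persists in established granule cells and is present in pyramidal neurons. A slice from a seven-day-old mouse contains a large population of recently born granule cells, all contributing to the starting signal, and none of those can be labelled by a retrovirus. Whole-slice RNA pools these cells with the much smaller dividing population of interest.

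NeuroD1 could therefore remain above 70% of its initial level after the production of new neurons has fallen sharply. That is a realistic possibility, since explantation and serum exposure can reduce neurogenesis within the first week, and the medium change on day 5 may alter it again. Choosing the latest qualifying age makes this error especially costly, because it favours cultures in which the marker has outlasted the process. Substituting a bulk proliferation transcript would not solve the problem, as dividing glia would contribute heavily.

There is a high risk that this schedule would select cultures too old for efficient labelling, although the size of the error is uncertain. One change is needed before committing the year: base the decision on a direct labelling pilot. Apply the intended fluorescent retrovirus to sister slices at each candidate age, then count labelled, Prox1-positive cells with neuronal morphology in the dentate gyrus after a fixed interval matching the planned recordings. Choose the latest age that retains a brisk yield of new granule cells, treating NeuroD1 as supporting information only.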